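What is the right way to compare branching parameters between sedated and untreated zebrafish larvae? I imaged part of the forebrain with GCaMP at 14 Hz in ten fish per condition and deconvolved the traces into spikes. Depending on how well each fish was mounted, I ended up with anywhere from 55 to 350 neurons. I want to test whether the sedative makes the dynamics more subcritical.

Compare all fish at one sufficiently large neuron count. Slow frames combined with a fixed cell sample can make multistep regression read low, especially under roughly 100 neurons, so using everything confuses mounting quality with sedation. For random subsets of various sizes, sum spikes, regress activity k frames ahead on current activity, and fit the slopes to b·m^k. With treatment concealed, find where m stops rising and average many draws at that size. Drop smaller recordings, reporting losses per condition. Neither the threshold nor matching is well validated, so confirm your conclusion at other sizes.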